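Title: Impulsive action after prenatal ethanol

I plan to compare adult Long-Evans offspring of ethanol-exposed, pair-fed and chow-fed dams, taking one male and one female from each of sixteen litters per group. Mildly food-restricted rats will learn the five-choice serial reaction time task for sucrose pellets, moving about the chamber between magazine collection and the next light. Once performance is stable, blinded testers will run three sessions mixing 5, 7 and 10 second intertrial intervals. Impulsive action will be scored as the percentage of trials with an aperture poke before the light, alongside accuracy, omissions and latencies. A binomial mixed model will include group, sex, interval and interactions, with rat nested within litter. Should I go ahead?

For an urge to respond early to become a scored poke, a rat must be engaged in the task, leave the magazine and reach an aperture before the light. Prenatal ethanol could affect any of those steps. A slow rat, or one lingering over its pellet, might look restrained simply because it arrives late. However, the chamber is small, the 7 and 10 second intervals leave ample travel time, and your latencies and omissions should expose meaningful slowing or disengagement.

General hyperactivity could push the score the other way. Yet moving around the chamber does not itself register as a premature response, which requires a directed poke from a trained animal. Differences in appetite for sucrose are also plausible, but collection latencies and omissions give you a check on motivation, while the pair-fed group addresses reduced maternal food intake.

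Trials could also move between scoring categories. A premature poke ordinarily ends the trial before it can become a correct response, error or omission, so dividing by completed trials alone would distort the measure. Your percentage of trials with an early poke keeps those events in the denominator and suits the binomial model. Longer intervals allow more opportunity to respond, but all groups face the same intervals, and the model includes interval and its interactions.

Finally, rats may learn when the light usually appears and poke when it is overdue. Mixing the intervals makes timing a less useful strategy, and three sessions limit adaptation. Altered timing could still contribute to a group difference, but that would be a possible explanation for premature responding and would not invalidate the measurement. Training to stable performance likewise makes unfinished learning an unlikely explanation.

I would go ahead as planned. I am fairly confident that the design measures impulsive action as you define it, and that the accompanying measures would reveal the main competing explanations.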